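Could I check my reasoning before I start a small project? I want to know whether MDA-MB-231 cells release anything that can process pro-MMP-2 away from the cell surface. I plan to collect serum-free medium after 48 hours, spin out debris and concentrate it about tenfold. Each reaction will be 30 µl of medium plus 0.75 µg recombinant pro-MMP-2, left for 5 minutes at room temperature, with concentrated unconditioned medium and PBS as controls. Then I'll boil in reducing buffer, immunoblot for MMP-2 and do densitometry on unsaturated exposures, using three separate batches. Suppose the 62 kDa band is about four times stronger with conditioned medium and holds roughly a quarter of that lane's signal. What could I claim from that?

You could claim that the cells release something that promotes processing of pro-MMP-2 to its 62 kDa form without the cells being present, provided the three batches agree.

The unconditioned medium and PBS cover processed enzyme already in your stock and any self-cleavage during handling. What they don't contain is the cells' own MMP-2, which the antibody would also see, so could that supply the extra band? A quarter of 0.75 µg is about 190 ng, assuming both forms blot similarly. The controls would hold about 47 ng, leaving 140 ng to explain. Your 30 µl represents 300 µl of original medium, so the cells would have had to release nearly 500 ng/ml, all in the 62 kDa form. MDA-MB-231 cells are weak MMP-2 producers, and even a generous rough guess of tens of ng/ml, mostly proenzyme, falls far short. The extra band must come almost entirely from the recombinant protein you added.

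Five minutes at room temperature is brief, but if you see that much conversion, it just means the processing is fast. I'd describe it as processing to the size of the mature enzyme, since a blot measures size rather than catalysis. I'd also say "released into the medium", which covers both soluble and vesicle-bound factors after a debris spin. Go ahead as planned, and if it works, protease class inhibitors would be a natural way to start identifying the factor.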